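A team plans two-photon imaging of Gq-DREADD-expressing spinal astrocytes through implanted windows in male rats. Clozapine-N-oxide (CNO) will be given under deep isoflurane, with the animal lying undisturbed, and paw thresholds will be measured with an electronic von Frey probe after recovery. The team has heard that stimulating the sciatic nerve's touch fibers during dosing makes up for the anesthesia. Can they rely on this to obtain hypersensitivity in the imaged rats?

**Question 1. What should the team expect without the stimulation?**

They should expect to miss the hypersensitivity. Male rats given CNO awake develop mechanical hypersensitivity that resolves by about two days. When the same dose is given to untouched rats under deep isoflurane, continued for as little as 10–15 minutes, thresholds remain unchanged after full recovery. Anesthetizing the controls equally does not restore the effect, and heat testing will not help, since heat thresholds stay unchanged even with awake dosing.

**Question 2. How dependable is the stimulation?**

It is dependable for strengthening synapses in anesthetized recordings. CNO alone weakens C-fiber synapses for hours, while CNO paired with Aβ stimulation strengthens them. The recipe is 3 mg/kg intravenous CNO with five minutes of 50 Hz sciatic stimulation, using 0.1 ms pulses at Aβ intensity, calibrated from a starting value of 100 mV. The train alone does not alter synaptic strength.

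Expecting it to rescue behavior after waking is a further inference. The synaptic switch suggests that missing touch and movement account for the lost hypersensitivity, in which case stimulation might restore it. But deep isoflurane may also dampen the signaling itself, and then the rats could wake with normal thresholds despite the train.

**Question 3. What should the team do?**

They should run a small pilot before committing imaging animals. First, they measure baseline thresholds in DREADD and control-vector rats. Next, they give both groups CNO either awake, at 3 mg/kg intraperitoneally with free movement afterward, or under the complete imaging protocol, including the proposed stimulation. They then compare changes from baseline at about 1.5 and 4.5 hours, asking within each condition whether DREADD rats become more sensitive than their controls.

They should combine imaging and behavior in one dosing session only if hypersensitivity appears under the imaging protocol. Otherwise, they should image under anesthesia and take their behavioral measurements from a separate awake dose.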